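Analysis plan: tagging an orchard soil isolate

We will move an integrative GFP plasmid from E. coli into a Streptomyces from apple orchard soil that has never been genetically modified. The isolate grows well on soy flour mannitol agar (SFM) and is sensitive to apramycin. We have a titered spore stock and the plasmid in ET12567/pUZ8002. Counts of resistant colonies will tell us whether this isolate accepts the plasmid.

Exconjugant counts depend on the mating agar, and can be zero on one that supports good growth. From the first attempt, we will therefore mate on both SFM and casein starch agar, each with 10 mM MgCl₂. On each, we will also test the methylating donor S17-1, which can yield over tenfold more. Evidence across isolates is thin, so our own counts will choose the combination. We will keep plates at least ten days, restreak shiny, nonsporulating colonies on selective agar without added magnesium or calcium, and confirm integration by PCR.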